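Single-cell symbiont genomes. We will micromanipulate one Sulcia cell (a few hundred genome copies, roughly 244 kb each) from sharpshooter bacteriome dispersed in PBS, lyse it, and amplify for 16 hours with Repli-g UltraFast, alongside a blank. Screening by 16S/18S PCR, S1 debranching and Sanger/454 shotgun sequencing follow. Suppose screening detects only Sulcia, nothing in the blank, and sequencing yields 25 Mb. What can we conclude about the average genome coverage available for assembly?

Let's start with the arithmetic: 25 Mb divided by 244 kb is about 100-fold, provided the reads are all Sulcia. Now imagine that our assembly comes out thin despite clean controls. What could we have missed?

Random-primed amplification copies almost any DNA, whereas our screen sees only ribosomal genes. Fragments from reagents or ruptured bacteriome cells will usually lack those genes, and insect mitochondrial DNA can escape too. A PCR-negative blank can therefore contain plenty of amplified DNA, and a reagent blank never sees the fluid carried over with the cell.

Could that compete? A few hundred genome copies give us roughly 0.1 pg, which should outweigh femtogram reagent traces if lysis and denaturation work well. But an insect nucleus holds on the order of picograms, so a small fraction of one would match our target, and we are picking from disrupted tissue. Incomplete lysis would also give reagent DNA a larger share. Substantial contamination is therefore realistic, and our screen cannot put a limit on it.

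We also expect uneven amplification, although the many starting copies should soften it. That changes local depth rather than the mean.

So we can conclude only that about 100-fold is the ceiling, and actual coverage may be far lower. We need to classify a pilot batch of reads against related Sulcia genomes, helped by their low GC content, and multiply by the on-target fraction. Half on target gives about 50-fold, and a tenth gives about 10-fold. That measurement tells us whether to sequence more.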